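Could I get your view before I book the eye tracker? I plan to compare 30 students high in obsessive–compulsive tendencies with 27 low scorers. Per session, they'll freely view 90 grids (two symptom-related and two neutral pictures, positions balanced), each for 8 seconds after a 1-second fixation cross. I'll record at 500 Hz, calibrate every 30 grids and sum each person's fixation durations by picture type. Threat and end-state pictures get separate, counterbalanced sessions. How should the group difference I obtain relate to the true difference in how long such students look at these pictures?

The main thing to ask is whether anything would make recorded looking time depart from actual looking time, especially by different amounts in the two groups. Calibration drift is one candidate. Your 30 grids take only about four and a half minutes, though, and you are assigning gaze to four whole pictures. With an ordinary layout, errors would need to reach a few degrees to move many fixations onto the wrong picture, whereas I would roughly expect a degree or less. Balanced positions also stop a directional drift from favouring one picture type, so any blurring should be slight.

Summed durations can also fall through blinks or lost tracking. If high scorers lost two percentage points more data, that would remove about 80 milliseconds from four seconds of looking. This would matter only for a very small true difference, and nothing here suggests a large imbalance. General data loss would also lower neutral viewing time, so you would see it in the totals. Time spent deliberately looking away is part of the behaviour you want to measure.

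Finally, responses might fade over repeated grids or carry over between sessions. Counterbalancing spreads carryover across threat and end-state pictures, and both groups get the same exposure of about 14 minutes per session. Your result will describe average looking over that period, which is a reasonable match to your question.

I would expect your observed difference to be an approximately unbiased estimate of the true difference between such high and low scorers on this task, with no substantial built-in inflation or shrinkage. Summing over 90 grids should give stable individual scores, and remaining random error widens the interval without systematically reducing a difference expressed in seconds. With 30 and 27 students, the 95% interval will be roughly half a between-person standard deviation either side. I would go ahead and book the tracker.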